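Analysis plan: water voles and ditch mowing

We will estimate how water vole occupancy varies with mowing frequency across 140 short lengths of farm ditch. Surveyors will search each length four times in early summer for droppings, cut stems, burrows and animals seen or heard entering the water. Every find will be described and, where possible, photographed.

Burrows outlast their owners, and a splash or glimpse may be a rat. Treating every find as presence would tend to overstate occupancy and could mask a mowing effect, even with signs modelled separately.

We will therefore grade individual finds by rules fixed beforehand. Moist, clearly identified latrines and diagnostic photographs of animals will be unambiguous. Scattered fresh-looking droppings, glimpses, splashes, stems and burrows will be ambiguous. Obviously old sign will score zero.

Each combination of sign and grade, s, will have a binary record per visit, with y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Occupancy is z ~ Bernoulli(ψ), with logit(ψ) depending on mowing. Each s has its own true detection probability, p_s, and false detection probability, f_s. Unambiguous records have f_s = 0, supplying the confirmed ditches that make the other rates estimable.

We will fit by MCMC, run posterior predictive checks by sign, and compare refits with pooled signs, no false detections, and photographs as the only confirmation. We assume error-free confirmations and independence of signs given occupancy. Should confirmations be scarce, we will simplify and test alternative priors.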